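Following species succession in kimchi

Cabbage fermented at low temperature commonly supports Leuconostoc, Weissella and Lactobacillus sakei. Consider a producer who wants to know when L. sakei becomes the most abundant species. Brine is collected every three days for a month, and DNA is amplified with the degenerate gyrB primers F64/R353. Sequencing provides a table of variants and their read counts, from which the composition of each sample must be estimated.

The usual approach retains only gyrB reads, which makes L. sakei appear dominant too early. These primers also amplify the paralogue parE, supplying roughly 60–90% of Leuconostocaceae reads but only 30% of L. sakei reads. Discarding it therefore penalises species unequally.

Assign variants against references for both genes. Add each species' gyrB and parE reads, without halving, and divide by the sample's total for both genes. The estimates are semiquantitative, and Leuconostoc may still read low. Evidence beyond meat is thin, so check against a mock community and 16S profiles.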